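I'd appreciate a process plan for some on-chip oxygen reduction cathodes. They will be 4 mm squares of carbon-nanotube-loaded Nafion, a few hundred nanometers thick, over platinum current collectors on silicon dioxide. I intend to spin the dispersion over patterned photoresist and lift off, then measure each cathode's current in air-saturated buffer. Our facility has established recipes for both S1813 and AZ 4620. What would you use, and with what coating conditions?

Pattern the openings in 15–20 µm of AZ 4620. A 1–2 µm resist looks sufficient beside so thin a film, but much thicker resist helps Nafion pattern and lift off properly, including when it carries nanotubes. The support for this is hands-on experience rather than systematic testing, so inspect as you go.

Start with Nafion diluted to 0.83% in 2-propanol for your loaded dispersion. Spin at 750–1000 rpm for 3–10 seconds and cure for 20 minutes at 120 °C. That recipe gives roughly 60–420 nm, but measure your own film. The resist pattern should still be intact after coating, and stripping should leave whole, attached squares with clean oxide between them.

Should cathodes rip or detach, look at a coated chip before stripping to see whether the film bridges the resist walls. If it does, a lighter deposit is the first thing to try, with no guarantee that it will help.

Comparing resist thicknesses beforehand would be worthwhile if going thick demanded lengthy development or sacrificed necessary resolution. With an established recipe and 4 mm squares, you can go straight to thick AZ 4620.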